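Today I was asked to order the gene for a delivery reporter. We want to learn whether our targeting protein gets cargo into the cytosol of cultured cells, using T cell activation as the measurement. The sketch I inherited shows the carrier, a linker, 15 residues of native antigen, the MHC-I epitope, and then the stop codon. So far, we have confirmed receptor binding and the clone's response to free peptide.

I need a signal that requires entry, and this sketch does not ensure one. With its C-terminus already finished, the epitope could load surface MHC-I and mimic delivery. I will move the stop codon about 13–16 native residues downstream, forcing a proteasomal cut. A token extension would block loading, but fewer than seven residues may prevent presentation too. Since these numbers derive from just one system, I will order several lengths and keep the strongest that is positive after 18 hours at 37 °C and negative after 3 hours at 4 °C.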